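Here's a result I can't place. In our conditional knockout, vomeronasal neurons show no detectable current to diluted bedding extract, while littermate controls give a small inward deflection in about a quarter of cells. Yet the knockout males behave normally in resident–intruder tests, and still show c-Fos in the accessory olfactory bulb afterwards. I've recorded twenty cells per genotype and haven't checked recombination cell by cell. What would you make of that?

The results are compatible, and my bet is that the knockout retains some vomeronasal function that your recordings missed. Zero of twenty versus about five is borderline evidence, and still allows a true response rate of about 15%. With control currents so small, a partial reduction could vanish into noise. An intruder also supplies richer, stronger stimuli than diluted bedding.

Check recombination first, using RNAscope against the deleted exon or a validated antibody, in both apical and basal layers. Spared neurons could sustain behaviour, and a Cre reporter alone won't prove deletion.

Then image hundreds of cells with bedding extract, male urine at 1:100 and high K, in at least three mice per genotype. Surviving responses would suggest mosaicism or a pathway independent of your gene. If apical neurons express it, patching the few that respond to 10 nM 17β-estradiol 3,17-disulfate may give much larger currents to compare, but confirm that in controls first. Compare c-Fos with handled, unexposed controls too, because centrifugal input can activate the bulb's granule cells.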